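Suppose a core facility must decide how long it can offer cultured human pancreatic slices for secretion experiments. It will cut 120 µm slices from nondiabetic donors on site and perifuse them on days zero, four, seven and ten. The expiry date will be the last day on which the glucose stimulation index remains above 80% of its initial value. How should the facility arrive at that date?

Taking day zero as 100% risks an expiry date that is too late, with declining slices still passing.

**1. Why is this threshold too easy to meet?**

The index is stimulated secretion divided by basal release. It is lower on the day of cutting than after 24 hours in culture, and even ten-day cultures outscore fresh slices. Eighty percent of that low figure is a lenient standard. Temporary stress and insulin escaping from damaged cells are both possible causes, and the scheduling fix is the same for either.

**2. How should the reference be measured?**

Give the slices 24 hours in culture first. This is the step that matters most, though the ideal duration is unsettled.

As a starting setup, place up to three slices in 1 mL of medium in a coated 35 mm gas-permeable perfluorocarbon dish, at 30 °C in 21% oxygen. Include 5.5 mM glucose, 100 µg/mL soybean trypsin inhibitor, and aprotinin and chymostatin at 10 µg/mL each. Replace the medium every 8–12 hours. These conditions come from long-term culture and have not been shown to improve first-day recovery, so ordinary transwells may serve.

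Before stimulating, preincubate for 60–90 minutes at 37 °C in Krebs buffer with 3 mM glucose, then flush for 90 minutes. Use this washout at every time point. It does not seem to substitute for the day of rest.

**3. How is the expiry date then calculated?**

Donors differ widely, so work within each one:

Retention (%) = 100 × later index ÷ that donor's 24-hour index.

Tabulate absolute basal and stimulated insulin too, since a ratio can hold steady while both fall. State that retention refers to rested slices, which may or may not be the closer match to the living donor. Set the expiry date by applying the 80% rule to the 24-hour reference.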